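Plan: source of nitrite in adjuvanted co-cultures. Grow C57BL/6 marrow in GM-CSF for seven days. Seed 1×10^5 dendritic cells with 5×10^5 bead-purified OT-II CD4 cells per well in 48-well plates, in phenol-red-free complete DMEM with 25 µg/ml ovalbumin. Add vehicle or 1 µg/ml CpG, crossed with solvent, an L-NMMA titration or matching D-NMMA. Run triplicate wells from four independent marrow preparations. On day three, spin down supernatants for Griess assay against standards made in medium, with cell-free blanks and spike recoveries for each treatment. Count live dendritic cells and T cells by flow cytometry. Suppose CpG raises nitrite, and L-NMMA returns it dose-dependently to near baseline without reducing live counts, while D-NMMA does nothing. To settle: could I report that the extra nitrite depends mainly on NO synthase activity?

The Griess reaction behaves best in clear, simple solutions where nothing else absorbs or consumes the reagents, so we first ask whether spent culture medium comes close enough. Phenol red is absent, cells are spun out, and standards are made in medium. Cell-free blanks would expose colour or nitrite contributed by the additives, while spike recoveries for each treatment would reveal suppressed colour development. An analytical artefact therefore has little room to imitate inhibition.

Griess also misses nitrate, which matters greatly in blood, where haemoglobin diverts NO into that product. In aerated culture medium, a substantial share accumulates as nitrite. Since our claim concerns nitrite itself, we do not need to account for all the NO produced.

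Next we consider the inhibitor. L-NMMA competes with arginine, which DMEM supplies at about 0.4 mM, so weak inhibition would have been ambiguous. A graded return to near baseline removes that worry. Cell loss could lower nitrite, but live counts do not fall. Inactive D-NMMA argues against a nonspecific chemical effect. L-NMMA can also compete for arginine uptake, but lowering nitrite by restricting the enzyme's substrate would still point to NO synthase. Nor does it carry the nitro group that makes some related inhibitors troublesome in these assays.

Finally, marrow grown in GM-CSF yields macrophages alongside dendritic cells, and T cell interferon gamma may help induce the enzyme in either. L-NMMA also inhibits all three isoforms. These points would matter if we named the producing cell or the isoform, but the proposed statement does neither. Likewise, any endotoxin in the ovalbumin might amplify the CpG response without changing the enzymatic source of the nitrite.

Given those results, I would go ahead as planned and report that the extra nitrite in these co-cultures depends mainly on NO synthase activity. I am quite confident in that reading, because the risk of another source showing this graded, stereospecific inhibition with preserved cell counts is small.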